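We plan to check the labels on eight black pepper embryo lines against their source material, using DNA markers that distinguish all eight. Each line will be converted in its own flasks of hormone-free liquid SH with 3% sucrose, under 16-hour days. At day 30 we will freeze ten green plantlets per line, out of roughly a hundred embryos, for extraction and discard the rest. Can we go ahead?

Related lines can be hard to tell apart, but your markers separate all eight. I also paused over accepting material by its looks, since something that appears sound can fail a more demanding job. Zinc-finger protein preparations can show the correct band on a blot yet yield no DNA-binding motif, and nobody knows why.

Your plantlets may well have such a hidden weakness. Pepper converted on 3% sucrose has poor taproots, and about half die in hardening even with a charcoal rooting passage, while nearly all those from 3% glucose survive direct potting.

To mislead you, however, that weakness would have to bear on your conclusion. Your plantlets go into the freezer, and a thin root doesn't change which line their DNA came from. At roughly 80% conversion you will have ample material, so keep your medium and harvest at day 30.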